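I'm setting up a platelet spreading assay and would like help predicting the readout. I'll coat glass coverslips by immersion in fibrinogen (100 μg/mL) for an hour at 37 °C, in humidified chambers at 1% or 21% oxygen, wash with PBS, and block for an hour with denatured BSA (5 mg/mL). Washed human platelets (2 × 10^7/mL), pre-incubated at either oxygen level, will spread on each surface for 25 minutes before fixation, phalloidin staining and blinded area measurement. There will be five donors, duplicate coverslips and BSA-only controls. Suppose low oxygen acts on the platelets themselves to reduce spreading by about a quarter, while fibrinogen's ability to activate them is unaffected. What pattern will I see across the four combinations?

I'll follow the fibrinogen first. It either adsorbs to the glass or leaves in the wash, and BSA fills the gaps. Could low oxygen leave less behind? Adsorption depends on electrostatic and hydrophobic contacts that don't need oxygen, and an hour at 100 μg/mL should bring coverage near its plateau. Coverage would probably have to change severalfold to shift spreading by a quarter. With immersed coverslips at matched temperature and humidity, I see no reason for that.

Next come the platelets, which attach or wash away, so I measure only adherent cells. Their oxygen equilibrates with their surroundings, and a rapidly reversible effect could fade if they spread in air. Keeping each suspension at its assigned oxygen level until fixation covers that, while the washed coating carries over essentially no oxygen history.

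I therefore expect area to follow the platelets' oxygen condition. Setting 21% platelets on the 21% coating to 100, I predict about 100 for 21% platelets on the 1% coating, and about 75 for 1% platelets on either coating. There should be no appreciable coating effect or interaction, and the BSA-only controls should hold few, mostly unspread platelets.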